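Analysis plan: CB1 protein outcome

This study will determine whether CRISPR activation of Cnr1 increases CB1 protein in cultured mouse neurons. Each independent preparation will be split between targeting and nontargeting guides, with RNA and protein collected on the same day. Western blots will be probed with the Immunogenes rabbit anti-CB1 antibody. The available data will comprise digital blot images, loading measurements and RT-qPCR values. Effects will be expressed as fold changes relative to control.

The ~45 kDa band, measured alone, will be fixed as the primary outcome before any images are viewed. Although faint in controls, it is expected to rise about two- to fivefold when mRNA rises three- to fourfold. The dominant ~33 kDa band is expected to remain near baseline and will be a secondary outcome.

Knockout validation does not make these bands interchangeable, since gene dependence does not guarantee responsiveness to increased expression. The dominant band could yield a false negative. Their sum would change by only 1 + f(F − 1), where f is the responsive band's share of control signal and F is its fold change. For illustration, f = 0.1 and F = 4 give just 1.3.

Analysis will proceed as follows.

1. A lysate dilution series will define each band's linear range. Separate exposures will be used where required, because saturation can mimic a constant signal.
2. Each band will be background-subtracted and normalized to its lane's loading measurement.
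3. Normalized signals will be divided by the control mean for the corresponding band.
4. Both outcomes will be reported with confidence intervals, whether or not they change, treating the preparation as the replicate.
5. Agreement with mRNA will be judged by direction, with no requirement for proportionality.
6. A second CB1 antibody or a functional assay will be used to corroborate any increase.

Bands will be identified only by apparent mass. Neither will be described as immature, nonspecific, glycosylated or alternatively spliced without direct testing.

The expected pattern rests on limited evidence, and results from other laboratories are inconsistent. We will therefore check it in separate pilot cultures, alongside knockout material where available. Any resulting change of primary outcome will be documented before the main samples are analyzed.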